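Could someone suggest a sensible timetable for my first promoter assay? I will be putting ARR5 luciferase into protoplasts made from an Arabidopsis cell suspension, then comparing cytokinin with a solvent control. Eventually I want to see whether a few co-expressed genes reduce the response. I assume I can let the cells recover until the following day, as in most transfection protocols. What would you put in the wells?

Most people do rest the cells overnight, but with this reporter that gives bright controls and very little induction, possibly because luciferase builds up and swamps the response. Transfect first thing and start measuring about six hours later.

At that point, add 200 µM D-luciferin and take a reading every five minutes. Give 1 µM trans-zeatin or solvent after the first hour, then let the reader run another ten. Your signal is the area under the hormone trace minus the area under the solvent trace.

Expect it to be reproducible but small, as the cells are short of B-type response regulators. Mixing 0.5–2 µg of ARR2 plasmid with 3 µg of reporter buys you roughly seven times the signal or better, for about double the background. Top up with empty vector so that all transfections get equal DNA.

The catch is that ARR4, ARR7 and ARR15 stop inhibiting once ARR2 is added, and your genes might too. Give each gene wells with and without ARR2, and compare the full traces and total areas in the latter before dropping anything.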